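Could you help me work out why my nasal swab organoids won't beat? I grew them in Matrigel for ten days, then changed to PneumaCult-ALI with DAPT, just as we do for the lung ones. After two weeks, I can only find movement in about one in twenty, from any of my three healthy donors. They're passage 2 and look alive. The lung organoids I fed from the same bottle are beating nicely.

My best bet is that they were still solid when you switched. Unlike lung organoids, nasal ones often form little lumen during expansion, probably leaving no room for cilia, which face inward in Matrigel. Your lung cultures clear the medium, and three healthy donors make a donor problem unlikely.

Check for lumens and beating at 37 °C with a 20x or 40x objective, then gently break a few organoids open in warm medium. Beating fragments mean the cilia were hidden. If they're still, stain for acetylated tubulin and FOXJ1, using the lung organoids as a positive control.

If they're mostly solid, open the lumens first next time. After expansion, give four days in Advanced DMEM/F-12 with only 1% each of HEPES, GlutaMAX and pen/strep, refreshed on day 2. Check that lumens have grown, switch to complete PneumaCult-ALI with 10 µM DAPT, feed every other day and look for beating 6 to 10 days later. This doesn't help in every lab, so split each donor's culture and compare the fraction beating against a direct switch.

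If they're already hollow or this fails, keep half in domes until day 21 to 28. Release the rest intact with cold cell recovery solution, wash well and differentiate them in ultra-low attachment plates, which encourages outward-facing cilia. Keep them sparse so they don't fuse.

I'd also seed some Transwells and give them three to four weeks at air-liquid interface, which is the most dependable route for nasal cells. If you need 3D cultures, you can make organoids from fragments of that differentiated sheet.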